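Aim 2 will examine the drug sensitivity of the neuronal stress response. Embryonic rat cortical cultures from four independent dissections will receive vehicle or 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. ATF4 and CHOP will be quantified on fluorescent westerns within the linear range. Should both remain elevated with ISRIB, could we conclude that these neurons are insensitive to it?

Saturated bands could hide a decrease, but working in the linear range answers that objection.

My concern is that both markers lie on one branch of a forked pathway. Such markers can agree with each other while revealing nothing about the other branch. CHOP is downstream of ATF4, and general translation goes unmeasured, so you could report insensitivity in neurons that are responding.

Indeed, this treatment can preserve ATF4 and CHOP in cortical cultures while neuronal protein synthesis partly recovers, for reasons unknown. The literature is divided, so establish what your cells do.

Please add a PERK inhibitor arm (2 µM GSK2606414), which should lower both bands, and measure translation in individual neurons by homopropargylglycine labelling at five hours. For each readout, report the fraction reversed: (stressor − stressor with drug)/(stressor − vehicle). Partial reversal for translation with little for ATF4 would mean that ISRIB is active but selective.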